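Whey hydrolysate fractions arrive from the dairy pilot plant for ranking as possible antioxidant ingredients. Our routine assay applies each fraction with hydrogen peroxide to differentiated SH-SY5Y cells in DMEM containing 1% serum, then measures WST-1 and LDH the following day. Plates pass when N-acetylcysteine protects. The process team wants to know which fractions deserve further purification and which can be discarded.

1. Keep negative fractions, because low-serum DMEM can mask protection. N-acetylcysteine also protects under those conditions, so passing plates may contain misses.
2. Give fresh cells one day in serum-free Neurobasal-A with 0.4% antioxidant-free B27, where masked activity may emerge.
3. Retitrate peroxide to match injury on parallel DMEM plates, since sensitivity differs.
4. Apply fractions and peroxide together for 24 hours, because rescue need not require pretreatment.
5. Include 5 µM carnosic acid in both media to check the effect locally. The evidence rests on that compound and may not extend to whey.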